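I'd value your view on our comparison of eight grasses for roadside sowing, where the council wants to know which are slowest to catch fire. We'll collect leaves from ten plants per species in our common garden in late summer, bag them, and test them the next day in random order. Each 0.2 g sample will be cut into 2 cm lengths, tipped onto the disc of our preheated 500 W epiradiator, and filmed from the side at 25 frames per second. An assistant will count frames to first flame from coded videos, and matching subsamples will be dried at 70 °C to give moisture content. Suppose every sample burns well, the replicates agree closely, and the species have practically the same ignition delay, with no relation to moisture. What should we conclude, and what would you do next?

That result would show that the grasses behave alike on this disc, but I would hesitate to tell the council they are equally easy to ignite. The missing moisture effect is the reason.

A 0.2 g sample at 60% water needs about 300 J to heat and evaporate that water. If it intercepts 50 to 100 W, drying takes roughly three to six seconds, and a difference of ten percentage points in moisture is worth up to about a second. Your frames are 0.04 seconds apart, so timing resolution is an unlikely explanation. Random order and coded videos also make drift or scorer bias poor candidates. Overnight storage could have evened out moisture, especially in paper bags, but your subsamples will show whether a useful range remained.

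If it did, the likeliest problem is the severity of the exposure. Assuming a disc about 10 cm across, it delivers up to 60 kW per square metre, with a surface at several hundred degrees. Thin cut edges touching it weigh very little and could dry and flame within a second or so, while most of the sample is still wet. First flame would then reflect whichever fragment heats fastest, and every species supplies such fragments. Universal ignition and tight replicates fit that explanation, although they cannot prove it. Grasses that are indistinguishable here might still differ greatly beside a weak source such as a cigarette.

I would report no detectable difference under intense contact heating and withhold a ranking. Next, I would hold the samples on mesh above the disc with a fixed pilot flame, increasing the gap until fresh and oven-dried leaves of one species give clearly different delays. Then repeat all eight at that setting, recording failures to ignite as well as times. If they still agree, the council has much better grounds for choosing on other traits, such as how much dead material each leaves standing.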